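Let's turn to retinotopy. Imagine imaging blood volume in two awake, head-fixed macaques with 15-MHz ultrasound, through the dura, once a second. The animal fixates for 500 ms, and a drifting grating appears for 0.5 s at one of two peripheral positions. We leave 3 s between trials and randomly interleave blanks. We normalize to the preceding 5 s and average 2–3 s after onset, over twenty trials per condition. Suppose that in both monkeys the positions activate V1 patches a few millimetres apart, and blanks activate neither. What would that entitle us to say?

Let's draw the timeline first. We have half a second of fixation, half a second of grating and a 3-s gap, so onsets can be as little as 4 s apart. Blood volume peaks roughly 2–3 s after a brief stimulus and takes several more seconds to recover. Our measurement window is well placed, even at one image a second, but our 5-s baseline contains part of the previous response.

Could that carryover make the patches? A raised baseline lowers the apparent response wherever the previous stimulus acted, so it can shrink amplitudes or leave a negative shadow. To create two position-specific positive patches, trial history would have to differ systematically between conditions and outweigh the fresh response. The randomly interleaved blanks inherit the same sort of history and show neither patch. So we should be cautious about exact amplitudes, but the locations hold.

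Next we can ask whether we are locating neurons or their blood supply. Vessels spread and displace the signal, probably by a few hundred micrometres to a millimetre, and the resolution at 15 MHz is finer than that. Our patches are a few millimetres apart, so this affects their edges much more than their separation. Small fixation errors likewise blur them only modestly, since peripheral V1 devotes little cortex to each degree.

We are therefore entitled to say that functional ultrasound through the dura detects stimulus-evoked, position-specific blood-volume responses in awake macaque V1, and separates these two positions using half-second stimuli and twenty trials per condition. That is the coarse spatial organization expected from retinotopy, seen in both animals. Two positions do not give us a full map or the method's resolution limit, and averaged responses do not establish single-trial detection. For a map, we would step through more eccentricities and angles and look for an orderly shift of the patch.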